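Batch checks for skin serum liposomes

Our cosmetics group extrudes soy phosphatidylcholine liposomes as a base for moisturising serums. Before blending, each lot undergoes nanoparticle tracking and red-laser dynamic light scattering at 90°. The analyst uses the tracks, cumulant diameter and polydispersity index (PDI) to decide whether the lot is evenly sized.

1. Derive number fractions pᵢ at diameters dᵢ by iterative maximum likelihood, because sizing each track separately usually overstates spread.
2. Leave those fractions unconverted. Thin-shell intensity weighting does little to align the means and typically puts relative variance about 40% below PDI, so uneven lots can pass.
3. Check m = Σpᵢdᵢ against the cumulant diameter, and Σpᵢ(dᵢ − m)²/m² against PDI. Expect an equal or somewhat smaller mean and widths within roughly 0.05.
4. Base approval on both widths across replicates, since their agreement is only empirical.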